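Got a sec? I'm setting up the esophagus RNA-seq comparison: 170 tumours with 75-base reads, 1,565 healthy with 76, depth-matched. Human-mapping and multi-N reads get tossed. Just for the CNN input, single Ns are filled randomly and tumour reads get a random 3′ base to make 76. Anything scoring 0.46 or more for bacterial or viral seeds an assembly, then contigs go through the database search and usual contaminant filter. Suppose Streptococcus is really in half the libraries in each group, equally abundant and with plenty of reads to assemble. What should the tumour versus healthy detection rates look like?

The one processing step that differs between your groups is the padding, since every tumour read gets a random base and no healthy read does. To change detection rates, it would have to push so many Streptococcus reads below 0.46 that a positive library was left with no useful seeds.

That's very unlikely. You're adding one base out of 76, at the very end, so nearly all the sequence windows the CNN sees are unchanged. Some reads scoring close to the threshold will cross it in either direction, but confidently scored ones should stay put. Filling a single N is a similarly small change and happens in both groups. With plenty of Streptococcus reads per positive library, losing a few borderline seeds still leaves many others to start the assembly. The random bases also exist only in the CNN input, so they never reach the contigs or the database search. A wrongly promoted read won't turn into a Streptococcus contig in a library that lacks it.

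With depth and abundance matched, you should see **about 50% detection in both groups**, or roughly 85 of 170 tumours and 780 of 1,565 healthy samples. If half is the underlying prevalence, sampling alone gives a 95% range of roughly ±8 percentage points for tumours and ±2.5 for healthy tissue, with no systematic difference between them.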